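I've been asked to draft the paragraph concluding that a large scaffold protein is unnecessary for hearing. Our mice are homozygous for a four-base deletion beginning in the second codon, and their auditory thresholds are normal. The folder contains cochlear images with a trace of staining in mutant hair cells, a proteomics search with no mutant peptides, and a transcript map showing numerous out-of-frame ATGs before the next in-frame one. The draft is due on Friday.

My conclusion depends on that trace being background. An early frameshift can leave around a tenth of the protein despite those ATGs and an empty peptide search, and that might sustain hearing. The estimate comes from just one protein, so I need our own measurement.

I'll request a whole-gene deletion, verified at the locus and lacking transcript, and stain all three genotypes together. Unsaturated means will give the remainder as (mutant − null)/(wild type − null). Dispensability must await the null's hearing test. Friday's draft will say that hearing is normal despite strongly reduced expression.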